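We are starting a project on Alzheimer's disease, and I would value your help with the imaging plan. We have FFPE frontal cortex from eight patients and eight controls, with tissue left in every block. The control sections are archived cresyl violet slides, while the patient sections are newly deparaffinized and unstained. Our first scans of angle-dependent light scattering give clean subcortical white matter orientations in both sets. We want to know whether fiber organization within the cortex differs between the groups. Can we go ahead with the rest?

Going ahead could produce apparent cortical fiber loss caused entirely by slide preparation. Xylene-dewaxed, unstained gray matter scatters too weakly to give orientations, whereas staining restores some, which favors your controls. White matter remains measurable either way, so your clean scans cannot vouch for the cortex.

Recut both groups and scan every section while it is still in paraffin. The wax probably boosts refractive index contrast around fibers.

1. Dry 5 µm sections on clean glass below the wax's melting point, and keep them away from solvents and stains.
2. Fix the exposure using waxed tissue, then image a full turn at 10–15° intervals with light incident at about 45°.
3. Correct each image by dividing it by a blurred, normalized diffuser image at the matching angle.
4. Convert peaks about 180° apart into orientations with (φ₁ + φ₂)/2, modulo 180°.
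5. Review the cortical maps before dewaxing for histology.

The gray matter benefit is only lightly documented. Start with adjacent control sections and make sure that they show clear peak pairs and reproducible cortical directions.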